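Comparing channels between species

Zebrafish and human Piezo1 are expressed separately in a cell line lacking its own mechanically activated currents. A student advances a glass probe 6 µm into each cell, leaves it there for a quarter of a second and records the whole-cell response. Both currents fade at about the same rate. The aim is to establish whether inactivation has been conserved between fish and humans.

The probe stays still, but the force does not. As the cell relaxes, channels probably deactivate, so very different inactivation can yield matching decays. Test both channels by cell-attached pressure clamp, despite their apparent agreement. Apply 500 ms of near-saturating suction and compare peak divided by final current. Also compare how far 500 ms at −20 mmHg reduces an immediately following −60 mmHg response. Claim conservation only if both measures agree. Findings vary among laboratories, so check for masking by giving a known inactivation-impaired mutant both stimuli.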